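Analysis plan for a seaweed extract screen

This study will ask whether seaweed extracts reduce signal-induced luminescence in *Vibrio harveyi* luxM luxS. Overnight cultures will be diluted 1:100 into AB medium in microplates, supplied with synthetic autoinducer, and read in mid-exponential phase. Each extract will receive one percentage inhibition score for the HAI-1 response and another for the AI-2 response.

Before scoring any extract, we will measure the response to each signal separately and to both together. Three independent cultures will receive vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or the pair, with light per OD600 read at the time fixed for screening.

Wells containing only HAI-1 may offer almost no light to inhibit. Under these conditions, a strain of this genotype emits about one part in a thousand of its AI-2-induced light when given HAI-1, which nevertheless increases the low-AI-2 response about twofold. Agreement between laboratories is incomplete, so our pilot will determine the scoring.

If HAI-1 alone induces strongly, each signal will be scored separately against vehicle. If it has no effect in either setting, we will verify the stock with an HAI-1 reporter.

If it mainly boosts AI-2, we will define its response, B, as normalized light with both signals minus that with AI-2 alone. Inhibition will be 100 × (1 − B with extract / B without extract). Extracts that reproducibly reduce B while sparing growth and AI-2-only light will advance as candidate HAI-1 inhibitors.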